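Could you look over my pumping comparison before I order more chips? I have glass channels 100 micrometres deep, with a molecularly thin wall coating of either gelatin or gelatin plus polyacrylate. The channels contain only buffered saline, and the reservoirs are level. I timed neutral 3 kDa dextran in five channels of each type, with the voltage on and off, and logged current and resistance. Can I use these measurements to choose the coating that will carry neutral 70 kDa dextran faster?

Yes, you can. Extrapolating from a small tracer becomes risky when molecules must cross a gel network. Its pores may hold back large molecules or confine them to faster routes, so two gels can respond to size in opposite directions. Findings on that differ among labs, and you should test several sizes if you ever fill these chips with gel.

Your polymer sits only on the walls. Both dextrans travel through open saline in a passage thousands of times wider than they are, so both ride the same flow. Proceed with the standard analysis.

First, multiply current by resistance and divide by length to get the field in each channel. Next, take the difference between the voltage-on and voltage-off speeds, measured over matching intervals, and divide it by that field. Finally, average the five mobilities for each coating and report their ratio with its uncertainty.

Order the coating with the higher mobility in the direction you need. The larger dextran will spread less by diffusion, but its drift will follow the same ratio, so you need no additional size series.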